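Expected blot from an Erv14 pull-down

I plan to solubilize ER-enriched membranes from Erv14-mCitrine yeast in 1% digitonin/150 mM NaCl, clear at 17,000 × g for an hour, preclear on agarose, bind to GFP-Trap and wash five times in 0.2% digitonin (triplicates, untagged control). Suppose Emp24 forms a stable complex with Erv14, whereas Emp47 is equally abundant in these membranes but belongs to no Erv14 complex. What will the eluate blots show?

I start with all three proteins in the membrane. Digitonin at 1% should move much of each into micelles while preserving stable complexes, and whatever resists extraction mostly ends up in the pellet, costing me yield.

Could surviving membrane patches carry Emp47 along with Erv14? A 17,000 × g spin can leave small fragments behind, and the untagged control would not reveal them. But they would need to hold a substantial share of the bait and survive both extraction and five detergent washes. At an ordinary detergent-to-membrane ratio, I expect only a trace. Direct sticking to beads should also be minor after preclearing and washing, and would show in the untagged eluate.

Next, GFP-Trap binds mCitrine well, so Erv14 stays on the beads. Could I lose Emp24 during washing? Digitonin at 0.2% remains above its critical micelle concentration, so a stable complex should stay soluble and intact until elution. Free Emp24 and Emp47 leave in the flow-through and washes.

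I therefore expect strong Erv14-mCitrine and a clear Emp24 band in the tagged eluates, although that band may be a small fraction of input. Emp47 should be visible in the inputs but absent or near background in the eluates, and the untagged eluates should be essentially blank.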